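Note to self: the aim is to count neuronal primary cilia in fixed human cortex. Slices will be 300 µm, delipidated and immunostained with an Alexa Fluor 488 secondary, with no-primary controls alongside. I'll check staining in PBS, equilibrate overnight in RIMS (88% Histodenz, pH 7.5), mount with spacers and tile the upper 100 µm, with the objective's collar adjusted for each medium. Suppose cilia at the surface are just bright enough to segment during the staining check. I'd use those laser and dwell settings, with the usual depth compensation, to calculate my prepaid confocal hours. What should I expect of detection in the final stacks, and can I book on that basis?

Fixation adds background fluorescence to human cortex, which often already contains lipofuscin that is bright in the green channel. The no-primary controls help identify this, although they cannot make faint cilia stand out from it. Delipidation can remove some membrane antigen, but that loss has already occurred by the PBS check. Spacers prevent compression, and adjusting the collar deals with much of the spherical aberration caused by changing media.

RIMS is the one reagent introduced after brightness has been judged. Besides matching refractive index, it surrounds the dye with a very concentrated solution of Histodenz, which carries three iodine atoms per molecule. Iodinated compounds can quench fluorescence, and Alexa Fluor 488 on an antibody is exposed to the solvent, unlike the sheltered chromophore of a fluorescent protein. Buffering at pH 7.5 does nothing to prevent this. There is therefore a real risk that the slice becomes clearer while each cilium becomes dimmer.

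Reduced scattering should help at depth, but it offers little compensation at the surface, where the cilia were only just detectable. The usual depth compensation would not correct a loss already present in the first plane. I would expect the PBS settings to miss some cilia, especially short or weakly labeled ones, though the size of the loss cannot be predicted from these details. More laser power may recover signal at the cost of bleaching, while longer dwell or averaging could multiply the hours required.

Do not prepay from the PBS settings. First equilibrate one stained slice overnight in RIMS and image a region already recorded in PBS, continuing through the full 100 µm. If the same surface cilia still segment and deeper ones remain distinct, book on the original estimate. If they do not, raise dwell or averaging until detection is recovered, and calculate the booking from that stack's acquisition time.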